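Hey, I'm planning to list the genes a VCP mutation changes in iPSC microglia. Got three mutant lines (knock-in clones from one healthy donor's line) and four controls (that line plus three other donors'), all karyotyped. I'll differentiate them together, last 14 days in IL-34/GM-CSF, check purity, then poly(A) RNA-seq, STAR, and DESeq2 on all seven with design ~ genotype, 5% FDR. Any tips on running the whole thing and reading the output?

Your main difficulty is that all the mutants come from one donor, call it A, while only a quarter of the controls do. With ~ genotype, the contrast contains the mutation's effect plus roughly three quarters of the difference between A and the other donors.

For example, a gene naturally fourfold higher in A averages 4 in mutants and 1.75 in controls, giving a 2.3-fold change with no VCP effect. The parental line raises the dispersion and will keep some such genes below significance, but three closely agreeing clones pull the other way. As a rough expectation, donors differ appreciably at hundreds of genes, often twofold or more, while many effects of a point mutation may be only 1.2- to 2-fold. Background could therefore rival your signal, and a 5% FDR won't remove that bias.

Using ~ donor + genotype fixes the contrast, but it then rests on three clones against one parental sample, with only two residual degrees of freedom. That parent also skipped editing and cloning, so their effects remain mixed with genotype, even with normal karyotypes.

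Before differentiating, I'd add about three wild-type clones from the same editing process, or corrected revertants. Make that isogenic comparison primary, summing repeat differentiations per clone or modelling clone explicitly, and use the other donors to show normal variation. If you're limited to these seven, fit ~ donor + genotype and treat the hits as candidates in this background. Plot each by line, and distrust any where the parent sits with the mutants.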